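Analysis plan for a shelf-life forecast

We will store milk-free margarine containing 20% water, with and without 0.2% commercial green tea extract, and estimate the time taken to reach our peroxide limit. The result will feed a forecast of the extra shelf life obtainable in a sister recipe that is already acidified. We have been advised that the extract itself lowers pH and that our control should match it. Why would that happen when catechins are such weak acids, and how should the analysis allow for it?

Catechins alone cannot supply the acidity, so something else is responsible. The manufacturer may add acid to stabilize them. Native tea acids, or acids formed during processing or heated separation of the water, are other candidates. The effect itself is clear: at about 0.2%, a commercial green tea extract lowers the aqueous phase of milk-free margarine from almost pH 8 to a little above 4.

A simple comparison with plain margarine therefore includes any effect of acidification, which the sister recipe already has. Acidity stabilizes catechins and generally dissolves more iron and copper, and its net contribution to the extract's protection is unsettled. We will separate the effects as follows.

1. We will read the specification and dissolve our lot in process water at 10 g/L, its working concentration. We will measure pH against untreated process water, because a value for one product and water supply cannot be assumed for another.

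2. We will design around that reading, an approach that holds for native and added acid alike. The three arms will be extract, plain control, and extract-free control adjusted to the extract's pH, each made in independent replicate batches.

3. From every batch, we will fill a 0.25 L beaker and hold it at 80 °C for two hours. We will pipette off the water, cool it to room temperature, and record its pH with a glass electrode calibrated at 4.01 and 7.

4. We will calculate two differences in time to the peroxide limit. Adjusted control minus plain control estimates the effect of acidification. Extract minus adjusted control estimates the extract's benefit at equal pH.

5. We will also measure the sister recipe's own water phase with and without the working dose, since its buffering differs, and report those values with the forecast.

The gain entered in the forecast will be the extract arm's time minus the adjusted control's time, stated with the pH at which it applies.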